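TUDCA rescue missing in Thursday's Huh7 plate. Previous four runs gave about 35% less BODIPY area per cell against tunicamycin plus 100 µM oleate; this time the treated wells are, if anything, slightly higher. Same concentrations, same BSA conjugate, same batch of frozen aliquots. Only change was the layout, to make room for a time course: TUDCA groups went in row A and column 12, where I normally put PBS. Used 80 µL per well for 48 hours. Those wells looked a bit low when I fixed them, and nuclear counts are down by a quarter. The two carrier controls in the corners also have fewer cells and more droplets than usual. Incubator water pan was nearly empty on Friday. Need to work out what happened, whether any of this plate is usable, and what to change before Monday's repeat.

This looks like evaporation. I put TUDCA in the edge wells with only 80 µL and a nearly dry pan, which would concentrate tunicamycin, oleate and salts. The corner controls also lost cells and gained droplets without TUDCA, which points to position.

I can't use this plate for the rescue comparison, because treatment and position are confounded, and normalizing per cell won't undo the extra stress. The interior time course may be usable if it has its own controls and they match earlier runs. I'll map nuclear counts and BODIPY by well to see how far inward the effect reaches, and record the exclusion. The previous four runs stand.

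For Monday, I'll make these changes:

1. Refill the pan now and check it again before plating.
2. Put 200 µL PBS in every perimeter well and scatter treatments across the inner 60.
3. Use 150 µL per well, keeping one interior set at 80 µL, since more volume also means more oleate per cell.
4. Move the time course to a second plate with its own controls.
5. Measure the remaining volume in a few wells before fixing.

If volumes hold and the rescue is still missing, I'll make fresh TUDCA and check CHOP or XBP1 splicing to confirm both drugs are working.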